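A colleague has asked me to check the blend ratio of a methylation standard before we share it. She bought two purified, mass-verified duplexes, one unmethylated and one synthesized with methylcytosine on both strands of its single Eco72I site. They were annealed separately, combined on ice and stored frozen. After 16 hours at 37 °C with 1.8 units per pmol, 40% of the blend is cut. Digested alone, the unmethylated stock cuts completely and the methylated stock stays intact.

The obvious move is to equate the cut fraction with the unmethylated fraction, and here that is right. I would hesitate if some molecules could be methylated on only one strand, since Eco72I cuts very roughly half of those under these conditions. But these duplexes were formed separately and never melted together, so each strand still has its original partner. Both stocks also behave as they should. I will report approximately 40% unmethylated and 60% fully methylated, within the precision of the gel, with no further calibration.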